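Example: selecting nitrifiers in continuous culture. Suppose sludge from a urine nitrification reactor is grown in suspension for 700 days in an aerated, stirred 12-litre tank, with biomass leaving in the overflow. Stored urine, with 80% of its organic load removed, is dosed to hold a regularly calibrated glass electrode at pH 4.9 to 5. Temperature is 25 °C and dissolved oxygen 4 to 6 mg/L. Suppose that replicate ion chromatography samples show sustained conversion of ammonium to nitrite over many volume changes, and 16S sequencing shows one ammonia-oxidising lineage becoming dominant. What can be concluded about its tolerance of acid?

The dominant lineage is acid tolerant: it can oxidise ammonia and grow at pH 4.9 to 5 under these conditions.

The strongest evidence is its persistence in a tank that continually loses biomass. Cells that merely survived would be diluted away, with only about 5% remaining after three volume changes and almost none after ten. Sustained nitrite production over many volume changes requires growth that keeps pace with the overflow. Sequencing identifies the lineage that prospered, and ion chromatography confirms that ammonia oxidation continued.

Could the cells be sheltering at a milder pH inside flocs or on the walls? For that to explain the result, something would have to keep their surroundings well above the pH of the stirred liquid for months. Ammonia oxidation releases about two protons per ammonium ion, so an active cluster tends to be more acidic than the liquid around it. Urea hydrolysis could supply local alkali, but the urea in stored urine has already largely broken down. Denitrification could also do so, but it is limited by the high oxygen level and the removal of most of the organic load. The alkaline feed disperses quickly with stirring, and regular calibration rules out appreciable electrode drift. The measured pH is therefore a fair description of what the cells endure.

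The dosing pattern supports this reading. Stored urine raises the pH, so continued demand for it means that the culture keeps producing acid at pH 5. It does so even though only about 0.006% of the total ammonia is present as free NH3, and roughly 2% of the nitrite is present as inhibitory nitrous acid.

The reactor has thus selected an ammonia oxidiser capable of long-term growth at about pH 5 and 25 °C.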